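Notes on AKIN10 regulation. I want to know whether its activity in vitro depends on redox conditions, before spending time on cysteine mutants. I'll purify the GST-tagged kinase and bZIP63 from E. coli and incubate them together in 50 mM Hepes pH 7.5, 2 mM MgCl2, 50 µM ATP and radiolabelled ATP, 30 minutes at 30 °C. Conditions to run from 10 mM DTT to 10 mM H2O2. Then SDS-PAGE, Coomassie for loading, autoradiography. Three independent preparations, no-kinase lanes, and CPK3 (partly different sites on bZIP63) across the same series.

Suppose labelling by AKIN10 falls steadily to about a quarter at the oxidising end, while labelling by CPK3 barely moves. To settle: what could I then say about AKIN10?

A fall in labelling could come from a change in either the kinase or its substrate, since both experience the same buffer. Oxidation might alter the conformation or association of bZIP63 and hide its phosphorylation sites, making an unaffected kinase look inhibited. To explain the result alone, this would have to remove roughly three quarters of the labelling by AKIN10 while sparing nearly all of that by CPK3. General aggregation or loss of substrate would affect both kinases, so the CPK3 series, together with steady Coomassie bands, argues strongly against it. Because the sites differ in part, selective masking remains possible. However, the phosphorylated regions of such transcription factors are generally flexible, and some sites are shared, so masking on that scale is much less likely than an effect on the kinase.

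A second consideration is that 10 mM peroxide is a strong treatment and might simply damage proteins or spoil the reaction mixture. The survival of CPK3 activity shows that the ATP, magnesium and buffer still support phosphorylation. A steady decline across the series also means that the conclusion does not rest on the harshest condition alone. It does not reveal whether the inhibition is reversible, but that is a question about mechanism which follows from the finding.

The result would support the statement that AKIN10 activity towards bZIP63 is redox-dependent in vitro, being highest under reducing conditions and giving about fourfold less phosphorylation in 30 minutes at the oxidising end. The likeliest explanation is oxidation of AKIN10 itself, although the experiment does not identify the residues or establish regulation in the plant. That is sufficient reason to make the cysteine mutants, starting with the conserved cysteine beside the activation-loop threonine. Restoration of activity by DTT after peroxide removal would be a useful accompanying test of a reversible thiol switch.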